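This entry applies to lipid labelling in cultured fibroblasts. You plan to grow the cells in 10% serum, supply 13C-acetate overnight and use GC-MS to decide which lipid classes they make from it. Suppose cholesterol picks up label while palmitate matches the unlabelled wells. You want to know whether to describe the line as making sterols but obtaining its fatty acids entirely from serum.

That description would turn a detection limit into a claim of no synthesis. In serum-grown insect-stage trypanosomes, 13C GC-MS finds label only in sterols, although 14C-acetate enters fatty acids about equally. Fibroblasts may behave differently, but they too can both make and scavenge lipids, so check.

1. Label cells with [1-14C]acetate at a known total acetate concentration, alongside reference cells.
2. Extract the lipids and halve the extract. Convert one half to fatty acid methyl esters and keep the other for sterols.
3. Run measured aliquots on separate thin-layer plates and count the bands.
4. Divide band dpm by the medium's dpm per nmol of acetate. Correct for the split and loading, then normalise to hours and cell number.

Where radioactivity is unavailable, estimate the expected enrichment from pool size and likely incorporation, compare it with the scatter in unlabelled wells, and try more sensitive isotopologue analysis. A flat result gives only an upper bound.

Record palmitate enrichment as below detection, and leave out the claim that serum supplies it all.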